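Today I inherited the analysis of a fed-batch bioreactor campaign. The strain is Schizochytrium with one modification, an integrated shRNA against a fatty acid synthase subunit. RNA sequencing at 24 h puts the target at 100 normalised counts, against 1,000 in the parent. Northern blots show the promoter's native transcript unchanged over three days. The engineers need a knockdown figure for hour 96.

The counts give 90%, but I cannot carry that forward. However it is measured, shRNA repression in this host tends to erode with culture age, and flat blots do not rule that out. The missing amplifier, RNA-dependent RNA polymerase, is a possible reason. Introducing it regains about a fifth at hour 96, so I will use that as my working allowance: 90 − 20 gives 70%, and 90/1.2 gives 75%. I will quote 70–75% as a loosely supported forecast and ask for end-of-run sequencing of both strains to check it.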